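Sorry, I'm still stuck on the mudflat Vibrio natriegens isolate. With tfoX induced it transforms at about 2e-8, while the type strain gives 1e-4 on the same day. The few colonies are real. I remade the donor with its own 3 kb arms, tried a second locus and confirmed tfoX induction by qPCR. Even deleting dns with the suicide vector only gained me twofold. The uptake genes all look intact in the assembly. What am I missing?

My best bet is too little QstR, the second competence regulator. Genes such as comEA and comEC need it as well as TfoX, and deleting dns can't compensate if they stay off. I'd consider these in order:

1. Put qstR behind tfoX in one inducible operon and compare with tfoX alone in your dns mutant. Rescue isn't assured, but rare, real transformants make yours a good candidate. Measure qstR, comEA and pilA in your existing cDNA against the type strain. If only pilA is normal, that fits. If all three are low, try the isolate's own tfoX and keep glucose out. Since qstR often depends on quorum sensing, also compare the hapR homolog, luxO and qstR with the type strain's, and supply a working hapR if yours is broken. If it is intact but a HapR-responsive reporter stays dim in dense culture, try deleting luxO, then recheck growth.

2. Restriction or another defense system may be eliminating recombinants. Transform with genomic DNA from one of your real transformants, alongside genomic DNA from the type strain marked at the same locus and your PCR donor. A large advantage for self DNA over both suggests restriction, so delete the candidate nuclease, leaving its methylase.

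3. Capsule or poor pilus assembly may block uptake. Suspect this if expression is normal and self DNA doesn't help. Try a translucent variant or a capsule deletion.

Run the plasmid swap and qPCR first, then the donor comparison. If none points anywhere, try one round varying salinity and induction time with 1 µg of donor, then make your edits with the suicide vector, which already works in this isolate.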